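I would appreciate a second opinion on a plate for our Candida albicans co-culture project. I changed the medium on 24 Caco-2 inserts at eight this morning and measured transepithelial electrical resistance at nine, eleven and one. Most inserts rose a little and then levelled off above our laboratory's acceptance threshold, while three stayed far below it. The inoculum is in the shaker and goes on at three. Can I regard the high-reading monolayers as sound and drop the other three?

The timing settles this. Resistance becomes a poor guide during roughly the first six hours after live yeast reach Caco-2 cells. It then tends to rise regardless of species, perhaps because yeast build up on the surface, even while junctions are loosening. Your yeast are still in the shaker, so they cannot have affected these readings. You can accept and reject inserts in the normal way.

1. Take the one o'clock readings, provided the plate was at a consistent temperature and the electrode was placed the same way in each well. A small rise followed by a plateau is compatible with ordinary recovery from a medium change.
2. Convert each reading using (insert resistance − blank resistance) × membrane area. The blank should be an unseeded insert in the same medium, and the result is in Ω·cm².
3. Apply your existing threshold. Caco-2 values vary considerably between laboratories, so your established criterion is the appropriate one.
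4. Check the liquid levels in the three low inserts and read them once more. If they remain low, exclude them and record that you did so before treatment.
5. Distribute the accepted inserts so that every group has a similar range of starting values. An easy way is to sort them by resistance and assign treatments randomly within each set of neighbours.
6. Save each insert's final reading before inoculation as its baseline.

The stable, high-reading monolayers are fit to use, and this decision needs no extra permeability test. Go ahead at three. For the separate question of what happens to the junctions once the yeast are present, add Lucifer Yellow with the inoculum and follow its passage into the basal chamber.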